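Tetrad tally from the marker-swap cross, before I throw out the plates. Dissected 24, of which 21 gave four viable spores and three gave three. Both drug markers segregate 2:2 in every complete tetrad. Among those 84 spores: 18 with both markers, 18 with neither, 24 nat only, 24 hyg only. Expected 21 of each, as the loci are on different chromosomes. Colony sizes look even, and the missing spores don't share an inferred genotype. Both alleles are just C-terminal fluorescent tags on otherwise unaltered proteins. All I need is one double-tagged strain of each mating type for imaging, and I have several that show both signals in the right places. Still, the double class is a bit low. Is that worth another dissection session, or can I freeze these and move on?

Freeze them and move on. Getting 18 doubles against an expected 21 is ordinary sampling variation. For unlinked markers in 21 tetrads, the standard deviation of that count is typically about 2.6, so you're only about one below expectation in those units. With 2:2 segregation, the double and neither classes must also be equal, so the two 18s are a single fluctuation.

You recovered 93 of 96 spores, the colonies are even, and the missing spores share no genotype, so nothing suggests that the tags are harmful together. Another dissection wouldn't change which strains you keep.

I'd save two independent isolates of each mating type, preferably from complete tetrads. Streak for single colonies, confirm mating type if you haven't yet, and freeze fresh cells in rich medium with 15 to 25% glycerol at -80°C. Record the tetrad and spore numbers and any auxotrophies. If an ade marker is segregating, choose the Ade+ isolates or add extra adenine for imaging, since the red pigment fluoresces.

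If your parents aren't already frozen, save a single-tagged sibling of each kind and an untagged one as bleed-through and autofluorescence controls. Once a scrape from the frozen stocks has grown, the plates can go.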